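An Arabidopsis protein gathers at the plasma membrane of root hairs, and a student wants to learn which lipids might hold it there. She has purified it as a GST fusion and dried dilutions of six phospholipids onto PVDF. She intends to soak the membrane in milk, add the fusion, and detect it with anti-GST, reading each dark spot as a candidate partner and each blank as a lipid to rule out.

A spot darkens when protein reaches a lipid head group, stays through the washes and is detected by antibody. As a rough model, signal is proportional to lipid retained × fraction accessible × fraction of accessible lipid holding protein. A blank can therefore reflect poor access as well as poor affinity.

Head groups project less than about 1.5 nm, and milk proteins are larger. If those arrive first, they may cover the lipid and drive the second term toward zero. The test protein should therefore arrive with them, so that it can compete. Blocking still works, because 5% milk is 50 mg/mL of solids, an enormous excess over the fusion.

The procedure follows. Mix the fusion at 1–5 µg/mL into fresh 5% skimmed milk in PBS with 0.1% Tween 20. Put the dry, unblocked membrane straight in, rock for 1.5 hours at room temperature, then wash and detect.

Masking is unproven and the evidence is limited, so compare both orders with equal protein incubations and one exposure. Include GST alone, and confirm hits with liposomes.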